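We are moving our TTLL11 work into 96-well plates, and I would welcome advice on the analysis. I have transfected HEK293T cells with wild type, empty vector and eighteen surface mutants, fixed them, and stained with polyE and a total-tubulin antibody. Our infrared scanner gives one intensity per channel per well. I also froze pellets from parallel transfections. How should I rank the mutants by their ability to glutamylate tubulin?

Base the ranking on blots of those pellets. A well reading adds up every protein that polyE recognises, including an unidentified TTLL11 substrate that stays glutamylated when microtubule binding is impaired. On a gel it lies between α- and β-tubulin, where you can exclude it.

If such signal is a constant fraction f of the wild-type reading, true activity r appears as f + (1 − f)r. Were f one half, a mutant inactive on tubulin would score 50%. Empty-vector and dead-enzyme wells cannot correct this, since the signal requires active TTLL11.

1. Prepare matching lysates for inactive E441G and binding-defective I594W, alongside wild type and empty vector.
2. Pour 10% gels using 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% tubulin-separating SDS, such as Sigma L5750. Start with 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
3. Dilute wild-type lysate serially to find a linear load, and probe with polyE. GT335 will miss the activity.
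4. Above all, identify both tubulins with subunit-specific antibodies in your scanner's other channel. The polyE band immediately under α may be the unknown protein.
5. Measure the three bands individually, rerunning crowded lanes for longer or with less protein.
6. Divide β polyE by total tubulin to get R. The mostly tyrosinated α responds poorly unless you coexpress VASH2/SVBP.
7. Rank similarly expressed mutants by (R_mutant − R_empty)/(R_wild-type − R_empty), and give the middle band its own column.

Evidence for the extra substrate is qualitative and comes from overexpression, so use I594W to check it. That lane should retain the middle band while its tubulin signal fades. Mutants with this pattern probably recognise microtubules poorly, whereas those lacking all three bands may have catalytic, folding or expression defects. Test your key candidates with purified components.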